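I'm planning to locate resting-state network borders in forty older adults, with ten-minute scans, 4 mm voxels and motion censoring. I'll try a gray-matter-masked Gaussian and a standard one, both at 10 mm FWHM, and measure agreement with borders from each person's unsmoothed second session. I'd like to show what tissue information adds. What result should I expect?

Best answer. Ask what else separates your two conditions, and whether your score can feel it. If it can, the ranking may follow that other difference while you read it as the one you care about. Gait analysis in mice with spinal compression is an example. The more capable group can walk worse, probably because it hurts more and guards its steps.

Your other difference is how many voxels get pooled. At 4 mm, much of the cortex is roughly a single layer, and the mask discards neighbours above and below it. The same FWHM therefore buys much less averaging. If heavy smoothing shifts or erases your borders, expect the mask to win, but a smaller standard kernel might do just as well without any tissue information.

So test that kernel, along with no smoothing. Feed repeated unit-variance white noise through each person's masked filter, resampling included. One divided by the output variance gives the effective number of voxels averaged. Shrink the standard Gaussian until its gray matter median matches, and check variance in the real data because fMRI noise is spatially correlated. An advantage over that Gaussian is evidence for masking. Without these controls, report only better agreement at equal FWHM, possibly from weaker smoothing.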